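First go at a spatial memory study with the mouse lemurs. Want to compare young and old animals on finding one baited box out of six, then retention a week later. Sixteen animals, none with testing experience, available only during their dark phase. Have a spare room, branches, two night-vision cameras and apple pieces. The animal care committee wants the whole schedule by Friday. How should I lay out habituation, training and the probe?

I would schedule about four weeks per animal, with habituation on days 1 to 5, box pretraining on days 6 to 10, training on days 11 to 18 and the probe on day 25. Run two cohorts of eight, each half young and half old, and request ten weeks to allow for slow starters. Test at a consistent time early in the dark phase, before the main meal, keeping both cohorts in the same photoperiod season.

For habituation, give each animal 15 minutes daily alone among the branches with scattered apple. Carry it in its own nest box, which saves handling and makes retrieval easier. Then pretrain with one central box until it takes apple within two minutes on three consecutive trials, allowing up to five extra days.

For training, place six identical boxes equally far from a central release platform, with large wall landmarks and enough dim light to see them. Assign each animal one location, balanced across ages. Give four trials daily, each up to five minutes, letting it search until it finds a tiny reward. Eight animals will take roughly four hours. Put inaccessible apple in every box, and clean and swap boxes and approach branches between trials, since mouse lemurs scent mark with urine. Vary the release direction too.

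Give everyone all 32 trials, defining learning as six correct first choices in the last eight. Seven days later, run one unbaited five-minute probe. Score first choice, errors and time at each box, blind to age where possible. Make errors your main measure because older animals may simply move slowly, and interpret retention against final training performance. Eight per group will reveal only large differences.

In the application, include eye examinations, since cataracts are common in old mouse lemurs, along with regular weighing and stopping rules for distress or weight loss. Also list banana and return to the nest box as alternative rewards, so poor motivation won't require an amendment.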